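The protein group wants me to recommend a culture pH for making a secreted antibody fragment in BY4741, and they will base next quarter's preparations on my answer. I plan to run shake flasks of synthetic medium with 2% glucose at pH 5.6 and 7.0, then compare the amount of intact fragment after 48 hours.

My recommendation depends on those flasks holding their pH and growing normally. Plain ammonium medium sinks to about 3.5, while unbuffered urea, or even 35 mM citrate-phosphate at pH 7, brings a long lag that could pass for poor production.

I'll supply nitrogen as 2.5 g/L ammonium sulfate plus 2.5 g/L urea, add one-tenth-strength citrate-phosphate and filter-sterilize. That means Na₂HPO₄ and citric acid at 11.6 and 4.2 mM for pH 5.6, or 16.5 and 1.8 mM for 7.0. Growth stays normal and pH drops about half a unit at most. I'll rank the conditions with their harvest pH in hand.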